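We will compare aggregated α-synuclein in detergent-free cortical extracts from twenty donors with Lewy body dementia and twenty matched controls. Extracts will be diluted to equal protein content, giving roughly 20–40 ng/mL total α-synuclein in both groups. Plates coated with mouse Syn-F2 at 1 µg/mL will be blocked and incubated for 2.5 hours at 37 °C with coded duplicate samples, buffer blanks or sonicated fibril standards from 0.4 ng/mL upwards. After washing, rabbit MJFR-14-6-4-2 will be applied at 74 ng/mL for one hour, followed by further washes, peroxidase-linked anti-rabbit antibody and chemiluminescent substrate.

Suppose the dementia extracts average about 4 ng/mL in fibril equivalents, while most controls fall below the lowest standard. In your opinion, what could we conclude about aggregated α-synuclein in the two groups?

The first consideration is whether monomer could produce the signal. Both antibodies favour aggregated α-synuclein, but that preference depends substantially on multivalent binding and is not absolute. To account for 4 ng/mL, monomer at 20–40 ng/mL would have to register at roughly 10–20% of the fibril response. The controls contain the same total α-synuclein, yet mostly read below 0.4 ng/mL, which limits the response to roughly 1–2% or less in actual extract. The dilute detection antibody and the washes also disfavour weak monovalent binding. Monomer cross-reactivity therefore cannot plausibly explain the difference.

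Aggregates might instead form during the 2.5 hours at 37 °C. However, the concentration is only about 1–3 nM, far below the micromolar levels normally used to drive assembly, and the controls undergo the same incubation. Appreciable growth on existing seeds is also unlikely at that concentration, and would itself require seeds to be present in the dementia extracts.

The remaining issue is what the number represents. Brain aggregates may differ from sonicated fibrils in size, modification and epitope exposure, so equal masses need not give equal signals. Detergent-free extraction also leaves much of the insoluble Lewy body material behind if the extracts are clarified. These effects could shift the absolute estimate severalfold, but they give little reason to doubt such a large separation between identically prepared groups.

The reasonable conclusion is that the dementia extracts contain substantially more antibody-recognised aggregated α-synuclein than the controls, despite similar total α-synuclein. Their mean is about tenfold or more above the level in a typical control, although an exact ratio cannot be calculated from values below the lowest standard. Those controls should be reported as below the quantification range, which does not mean that they lack aggregates. The 4 ng/mL should remain expressed as fibril equivalents of extractable material, without assigning it specifically to oligomers or fibrils.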